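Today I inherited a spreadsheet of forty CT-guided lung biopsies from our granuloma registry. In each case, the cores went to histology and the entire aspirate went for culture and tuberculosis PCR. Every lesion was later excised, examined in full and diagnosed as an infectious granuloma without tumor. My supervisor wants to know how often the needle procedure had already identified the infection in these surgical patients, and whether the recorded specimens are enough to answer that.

I would worry about the absent cell blocks if any of these lesions might be cancer, because fixing part of the aspirate can reveal tumor that cores bypass. Here, complete excision has excluded tumor in every case, so sending all the fluid to microbiology cost no cancer diagnoses.

I can do the ordinary calculation. I will count patients whose infection was identified by core histology, culture or PCR and divide by forty, keeping inadequate samples in the denominator. I will label the result as applying only to these resected granulomas.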